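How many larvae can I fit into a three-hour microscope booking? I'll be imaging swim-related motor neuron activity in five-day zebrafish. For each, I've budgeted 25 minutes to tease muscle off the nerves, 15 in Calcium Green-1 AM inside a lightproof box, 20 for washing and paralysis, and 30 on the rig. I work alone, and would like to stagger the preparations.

Best answer: People will warn you about bleaching during incubation, but your box takes care of that. Look instead at how you've traded waiting time for surgery. Uncovering a target only helps if the covering is what limits delivery. When the label is picked up within that covering and must then travel, you may remove the collection points while allowing too little time for the journey.

In these fish, uptake probably occurs through motor axons in the very muscle you're teasing off. You risk severing them, and any dye reaching the cord may load interneurons. Add a 15-minute soak, and you could fill your booking with dim cells of doubtful identity, though the size of those risks isn't known.

Build the timetable around peeling only the skin and loading for a whole hour. That should label over four fifths of local motor neurons and little else, sensory neurons included, going by modest evidence from a proxy dye. Anesthetize in 0.02% tricaine, skin both sides at the midbody, and put the larva, muscle intact, into 50 µg/mL dye in Ringer's solution.

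If skinning takes you ten minutes, each larva needs 90 minutes before imaging, most of it unattended. Six is the rig's ceiling, but working alone I'd plan on three or four, leaving gaps for bench work. Start the first 90 minutes before your slot, space the others 45 to 60 minutes apart, and give each dish its own 60-minute timer.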